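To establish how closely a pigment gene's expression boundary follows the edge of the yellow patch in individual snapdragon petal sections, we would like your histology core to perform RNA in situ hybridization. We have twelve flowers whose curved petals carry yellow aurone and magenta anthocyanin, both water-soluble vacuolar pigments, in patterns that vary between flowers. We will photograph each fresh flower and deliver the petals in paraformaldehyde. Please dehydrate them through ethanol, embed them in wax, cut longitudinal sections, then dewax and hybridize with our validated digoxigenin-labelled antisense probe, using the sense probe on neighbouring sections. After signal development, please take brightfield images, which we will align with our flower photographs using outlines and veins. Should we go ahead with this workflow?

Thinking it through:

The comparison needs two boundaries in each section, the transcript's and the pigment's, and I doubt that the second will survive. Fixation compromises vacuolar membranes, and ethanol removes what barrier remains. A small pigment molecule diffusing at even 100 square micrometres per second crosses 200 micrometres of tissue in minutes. Yet that estimate assumes the pigment stays dissolved and mobile in fixed tissue, which I do not know. Nor must it survive the entire procedure. It need only last until a section can be photographed, and sections exist before dewaxing begins.

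No calculation from these details settles whether it lasts that long. What has been found experimentally in snapdragon tissue is that yellow and magenta regions can still be distinguished in wax, with the colour being lost from dewaxing onwards. Support for this is limited and descriptive, so I would look at a trial section under brightfield. The gain would be considerable, since imaging one slice twice largely avoids the curvature, shrinkage and uncertain cutting position that hamper alignment with whole flowers.

Go ahead with one added step, photographing every section in wax and matching it to its own hybridization image by veins and cell walls. Confirm first that the trial section shows a crisp edge agreeing with the fresh petal, and keep the flower photographs as a backup. Until that check, my confidence is moderate.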